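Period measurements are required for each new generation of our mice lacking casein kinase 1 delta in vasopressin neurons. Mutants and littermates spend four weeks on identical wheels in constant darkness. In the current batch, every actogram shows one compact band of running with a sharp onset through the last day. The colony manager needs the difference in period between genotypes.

These records arise as the clock triggers running once per cycle, so the drift in onset reveals its period. Interpretation gets harder when the rhythm is fragile. Mice lacking Bmal1 in vasopressin neurons usually stay faintly rhythmic in home cages but mostly lose wheel rhythms after 10–20 dark days, making assay and scoring window decisive. This batch runs with sharp onsets to the end of week four, so the standard procedure applies.

1. Run one chi-square periodogram over each animal's full record, because there is no late collapse for early cycles to hide.
2. Regress successive onset times, in elapsed hours, on cycle number. The slope gives the period and should match the periodogram.
3. Report the difference between genotype means with a 95% confidence interval, using one value per mouse because animals are the independent units. Expect mutants to run somewhat under an hour longer.
4. Check that expectation against the littermates, since results vary between labs. No extra motion-sensor cohort is needed, as period shifts in robustly rhythmic mutants generally agree across assays.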